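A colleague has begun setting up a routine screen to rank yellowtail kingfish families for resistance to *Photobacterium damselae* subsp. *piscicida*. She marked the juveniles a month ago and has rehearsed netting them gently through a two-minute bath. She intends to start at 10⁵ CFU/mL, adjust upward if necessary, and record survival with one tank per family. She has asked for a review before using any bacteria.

Mortality after such brief baths depends heavily on broken skin. Intact kingfish die infrequently and unpredictably even at 10⁷ CFU/mL, so increasing the dose is unlikely to yield reliable rankings. She should obtain approval to give each anesthetized fish a 1–2 mm tail cut before immersion, making mortality dose-dependent. This has limited support and bypasses skin resistance, so she should first compare cut and intact fish across 10⁴–10⁷ CFU/mL, seeking 60–80% mortality. Mixing families evenly separates family from tank effects. Uninjured fish rarely acquire infection from tankmates, but she should include cut, unexposed controls.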